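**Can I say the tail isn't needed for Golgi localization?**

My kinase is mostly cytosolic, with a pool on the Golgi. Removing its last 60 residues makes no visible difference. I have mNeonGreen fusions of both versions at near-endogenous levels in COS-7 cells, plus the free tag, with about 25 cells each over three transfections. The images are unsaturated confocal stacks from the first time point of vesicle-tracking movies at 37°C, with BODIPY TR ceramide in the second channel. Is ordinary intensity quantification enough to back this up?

**Best answer**

Yes, and you can use the files you have.

The time to doubt a normal-looking mutant of this sort is when the cells have been fixed and permeabilized. That can strip out soluble protein and flatter a poor binder, or remove a real organelle signal. Experience differs between labs, so people with fixed samples should check each construct live. Your stacks come from movies of living cells, so neither loss has had a chance to occur.

Quantify them in the usual way:

1. Estimate background from a cell-free area and subtract it.
2. Make the Golgi mask from the ceramide channel alone. The image mean plus five standard deviations is a reasonable starting threshold.
3. Outline each cell, using the mean of the green channel as the initial threshold. Make sure the outline includes the dim edges.
4. Inspect both masks, adjust the rule if necessary, and then use that rule for every construct.
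5. For each cell, calculate percent targeted = 100 × summed green signal in the Golgi mask / summed green signal in the whole cell.
6. Treat the free tag identically. This tells you how much signal falls inside the mask just because cytosol overlaps it.
7. Plot the cells by transfection, and report the difference between the two kinase versions with a confidence interval based on the independent transfections.

Don't be surprised if the full-length value is modest, since most of your kinase is cytosolic. If both versions sit clearly above the free tag, and the interval excludes a drop large enough to matter, write: "The last 60 residues are dispensable for Golgi targeting in living COS-7 cells." Keep the claim to localization, because the tail could still have another job.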